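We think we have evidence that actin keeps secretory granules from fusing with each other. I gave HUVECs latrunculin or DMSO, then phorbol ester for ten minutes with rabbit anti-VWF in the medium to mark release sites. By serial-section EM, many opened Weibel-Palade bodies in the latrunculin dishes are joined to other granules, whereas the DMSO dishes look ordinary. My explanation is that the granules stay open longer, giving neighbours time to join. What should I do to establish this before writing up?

First, repeat it without antibody in the medium. Staying open is insufficient: with actin disruption alone, fused granules can persist for minutes with no extra cumulative fusion. The large rise comes when antibody also traps VWF, probably because retained cargo stalls clathrin-mediated retrieval. Antibody alone does little, so your ordinary-looking controls cannot exclude this.

Run DMSO and latrunculin, each with and without antibody during stimulation. Fix, then label external VWF with antibody and 10 nm gold without permeabilising. In serial sections, score the fraction of fused granules clearly touching another granule, as a proxy for fusion.

Latrunculin's own effect is latrunculin minus DMSO without antibody. Subtract this from the same difference with antibody to obtain the interaction. If the rise requires antibody, attribute it to obstructed release. If it survives, latrunculin may itself impair release or retrieval.

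Also count attached clathrin-coated buds, which can accumulate when scission slows. The evidence here is limited and rests on cytochalasin E, so let your four arms establish whether latrunculin behaves similarly.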